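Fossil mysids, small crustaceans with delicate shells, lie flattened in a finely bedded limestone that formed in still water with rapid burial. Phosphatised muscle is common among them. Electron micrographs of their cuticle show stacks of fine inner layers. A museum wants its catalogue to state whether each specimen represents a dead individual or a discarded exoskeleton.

Death leaves cuticle and muscle, whereas moulting leaves cuticle alone. Layering therefore separates them only if moulting reliably removes layers, as proposed for lobsters. Yet thin-shelled prawn moults can retain even fine inner laminae. For mysids, treat the criterion as untested: layering cannot justify "probable carcass".

Muscle remains the dependable difference, so its presence means carcass. Where it routinely fossilises, verified absence from a well-exposed body means moult, especially with selective carapace loss, since shedding loosens the carapace. Leave other specimens indeterminate, and test layering against the groups thus established.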